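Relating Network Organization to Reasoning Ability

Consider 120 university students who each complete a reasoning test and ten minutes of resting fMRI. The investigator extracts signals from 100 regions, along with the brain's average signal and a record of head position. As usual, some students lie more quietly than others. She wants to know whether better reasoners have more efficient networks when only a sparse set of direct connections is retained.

Graphical lasso does not protect such a comparison from movement. Its graph metrics track motion at approximately 5–25% density, with little dependence only at higher densities. Entering the global signal as another node leaves this problem intact, even though partial correlation appears to condition on it. Removing the signal before estimation reduces the problem.

Begin by regressing out drift, white matter, cerebrospinal fluid, and the six realignment parameters with their lags and the squares of both. Next comes the decisive operation: regress each regional series x on the global signal g, and fit the network to e = x − a − b·g. Retain a parallel analysis omitting this operation, which can distort group differences.

Set individual penalties to match densities across 2–50%. At each density, correlate efficiency with mean framewise displacement, and compare analyses by a paired bootstrap of students. This check matters because the graphical lasso evidence is still thin.

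Last, regress efficiency on reasoning score, mean displacement, and mean pairwise correlation. If reasoning covaries with stillness, some real effect may be lost.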